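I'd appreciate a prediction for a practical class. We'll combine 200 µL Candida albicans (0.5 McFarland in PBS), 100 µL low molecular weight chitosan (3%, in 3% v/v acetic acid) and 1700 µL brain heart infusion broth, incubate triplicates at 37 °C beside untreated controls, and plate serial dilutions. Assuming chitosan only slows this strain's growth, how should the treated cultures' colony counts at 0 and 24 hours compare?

I'll start with what ends up in each 2 mL culture: roughly 100,000 to 500,000 yeast per mL, 1.5 mg/mL chitosan and 0.15% acetic acid, or about 26 mM. The PBS adds a little salt and phosphate, and the broth remains rich at 85% strength.

Could the acetic acid itself kill the cells? Its toxicity depends mainly on the undissociated form. The broth's phosphate and peptides, helped by chitosan's amino groups, should hold the pH at roughly 6, leaving only 1 to 2 mM undissociated. I'd expect killing Candida to take tens of millimolar or more, so the acid might slow growth slightly but shouldn't reverse it. A tube given acetic acid alone would help show its share of any slowing.

I also wonder what else the chitosan does. Being positively charged, it can stick yeast together, and it may precipitate with phosphate and broth components. A clump gives only one colony, and settled clumps are easily missed by the pipette. However, this broth can support roughly a hundredfold increase or more. To hide even a substantially reduced rise, clumping would have to worsen tenfold or more between samplings and survive vortexing. Some undercounting seems likelier than that. Chitosan carried onto the plates should matter little after serial dilution.

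So I predict that the treated cultures will give clearly higher counts at 24 hours than at 0 hours, since slowed cells still multiply. They should start near the controls, at roughly 10^5 to 5 × 10^5 CFU/mL, and rise by perhaps one to two logs, depending on how strong the slowing is. They will probably finish below the controls, which should reach roughly 10^7 to 10^8 CFU/mL, although the gap can narrow once the controls plateau. I'd have students plate the first sample promptly and vortex well before every transfer.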